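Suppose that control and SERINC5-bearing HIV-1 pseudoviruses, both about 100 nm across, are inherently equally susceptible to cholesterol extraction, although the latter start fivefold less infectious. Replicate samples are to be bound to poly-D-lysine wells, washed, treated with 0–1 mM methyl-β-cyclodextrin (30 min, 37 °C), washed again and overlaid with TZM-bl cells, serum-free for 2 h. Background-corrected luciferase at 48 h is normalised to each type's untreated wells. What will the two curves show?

Cyclodextrin extraction was developed largely on cultured cells and membrane suspensions. It relies on the membrane being accessible and on the reagent being in excess over the cholesterol available. Immobilised virions need to meet both conditions.

Attachment to poly-D-lysine could shield or perturb part of the envelope. However, a 100 nm particle touches the surface over a limited area, cyclodextrin is only about 1–2 nm across, and cholesterol moves around so small a membrane far faster than the 30 min treatment. To separate the curves, attachment would also have to affect one type substantially more than the other. With equal sizes and broadly similar surfaces, that is unlikely. Any shift relative to suspension should be shared. The bound virus also contains very little cholesterol relative to the reagent, so modest differences in loading will not matter.

The lower starting infectivity could flatten the SERINC5 curve if background remained in the readings. Here it is subtracted, and normalising each type to its own untreated wells cancels the fivefold factor. Provided the reporter is in its linear range, the remaining cost is greater scatter at high doses. Washing protects the cells from cyclodextrin, and the serum-free period limits cholesterol replenishment equally for both types.

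The two curves should therefore start at 100% and decline together with dose, overlapping within error and giving about the same half-inhibitory concentration. SERINC5 samples will remain roughly fivefold dimmer in corrected counts, with noisier points near the bottom, but should show no apparent resistance.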